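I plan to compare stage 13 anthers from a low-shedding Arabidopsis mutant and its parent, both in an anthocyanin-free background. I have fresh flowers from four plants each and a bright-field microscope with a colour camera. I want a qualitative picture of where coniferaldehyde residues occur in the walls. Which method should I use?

Best answer: With the usual choice, phloroglucinol-HCl, people worry about anthocyanins turning red in acid, but your background has none.

You would be relying on a reagent that recognises one small feature of a variable polymer. That causes trouble when the feature is used to estimate the whole, because forms lacking it go uncounted. It's why pale anthers get wrongly described as unlignified and unable to open, when they can retain lignin autofluorescence, open on schedule and simply contain aborted pollen.

For that error to arise, though, your target must include forms the reagent misses. You are asking for coniferaldehyde residues, which are just what phloroglucinol mainly detects. Lignin without them ought to stay pale in your picture.

So use the ordinary stain. Mount both genotypes in freshly prepared phloroglucinol-HCl, photograph promptly at the same interval and exposure, and repeat across your four plants. Present the red-violet pattern as the distribution of coniferaldehyde residues.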